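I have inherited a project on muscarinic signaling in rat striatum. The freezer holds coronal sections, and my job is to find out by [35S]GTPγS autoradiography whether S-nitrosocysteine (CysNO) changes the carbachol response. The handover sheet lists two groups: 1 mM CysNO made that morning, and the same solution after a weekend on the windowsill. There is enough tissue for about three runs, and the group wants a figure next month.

What would the windowsill group actually tell me? Its donor will be gone, but I cannot assume the leftovers are harmless. CysNO aged this way can almost erase agonist responses, whereas fresh CysNO tends to enhance the muscarinic one. With only those two groups, I could not separate enhancement in one from suppression in the other.

My first run therefore needs untreated sections, pH-matched vehicle, fresh donor and aged donor, each with its own basal slides. I will make the fresh donor immediately before use and keep it dark. Every agonist-minus-basal value gets divided by the untreated one.

The evidence on aging is only qualitative, so I will check this stock against carbachol, lysophosphatidic acid and an adenosine A1 agonist. Fresh donor barely touches A1. If that response vanishes along with the others, the stock is out as a control.

The remaining tissue goes to specificity. I want to see the enhancement disappear with 1 mM dithiothreitol during labeling, recur with fresh S-nitrosoglutathione, and stay absent with nitroprusside and 8-bromo-cGMP. Even then, I cannot exclude S-thiolation.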